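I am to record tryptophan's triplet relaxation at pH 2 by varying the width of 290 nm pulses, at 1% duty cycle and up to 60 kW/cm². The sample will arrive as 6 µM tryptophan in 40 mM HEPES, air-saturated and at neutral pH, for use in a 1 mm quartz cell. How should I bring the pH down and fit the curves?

Inner filtering is no concern, since so dilute a sample absorbs almost nothing over a millimetre.

Acid does leave the molecule split between forms of unequal brightness, and light can shift such a split. That confuses a kinetic fit when the readjustment is about as slow as the process sought. In plain HCl, tryptophan brightens over 0.5–10 µs and masks its triplet, probably for this reason.

My sample, though, already contains 40 mM HEPES, in which proton exchange is evidently far faster than triplet decay and the distortion is negligible. I'll simply titrate with HCl, concentrated enough to add little volume, and fit the usual triplet, radical and slower dark state, using the fluorescence lifetime for pH 2.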